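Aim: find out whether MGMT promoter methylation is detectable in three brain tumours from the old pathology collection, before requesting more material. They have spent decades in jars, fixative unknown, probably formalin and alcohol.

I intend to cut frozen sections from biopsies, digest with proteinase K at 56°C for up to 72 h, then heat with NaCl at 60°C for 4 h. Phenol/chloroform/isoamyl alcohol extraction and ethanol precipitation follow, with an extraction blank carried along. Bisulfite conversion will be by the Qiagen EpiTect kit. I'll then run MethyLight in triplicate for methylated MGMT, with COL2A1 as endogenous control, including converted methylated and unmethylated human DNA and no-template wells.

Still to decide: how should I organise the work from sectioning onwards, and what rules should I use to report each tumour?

Decades in fixative will have fragmented and crosslinked the DNA, and bisulfite will destroy more, so a silent MGMT well could simply mean too little template. COL2A1 tests this, because it amplifies converted DNA regardless of methylation, provided the amplicons are similarly short. Scarce template also makes carry-over important.

I'll section each tumour with a fresh blade, clean the cryostat between them, and confirm tumour on an adjacent H&E. Extraction, conversion and PCR setup will stay away from amplified product, with the blank following every step and methylated control DNA handled last. A dilution series of that control will set the detection limit.

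A valid run needs clean blank and no-template wells, COL2A1 in both human controls, and MGMT only in the methylated one. I'll then report each tumour as follows:

- Methylation is detected if COL2A1 and MGMT amplify in at least two of three wells.
- Methylation is not detected if MGMT is absent and all COL2A1 wells indicate template comfortably above the detection limit.
- Anything else is inconclusive and needs re-extraction.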